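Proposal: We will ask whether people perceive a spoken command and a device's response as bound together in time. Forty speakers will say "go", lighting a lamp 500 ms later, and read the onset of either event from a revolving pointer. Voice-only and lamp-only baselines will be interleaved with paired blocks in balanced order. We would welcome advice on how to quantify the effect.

Review: Fatigue is the usual objection, but your balanced order keeps it from favouring one condition.

My concern is that each condition may contain more than one sort of response. Summarise them together and a pronounced effect in a small subset becomes a faint property of the whole. In genomics, variants affecting a regulator in one cell type barely register when the entire tissue's accessible DNA is tested at once.

Your subset would be trials where speakers time the lamp instead of the word, or vice versa. Such lapses occur with keypresses, and I suspect they will with speech. Over 500 ms, a rate of just 2% would bring each mean inward by about 10 ms, suggesting binding in people who experience none.

Since mean shifts from baseline cannot decide between these accounts, please specify a trial-level analysis. Estimate each speaker's voice and lamp distributions from the baselines. Fit the probability of drawing a report from the wrong distribution, keeping answers that fall near the other event. Compare this mixture by AIC with a null model and with causal-inference models of binding, and state the fitted probabilities and the number of speakers each model describes best.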